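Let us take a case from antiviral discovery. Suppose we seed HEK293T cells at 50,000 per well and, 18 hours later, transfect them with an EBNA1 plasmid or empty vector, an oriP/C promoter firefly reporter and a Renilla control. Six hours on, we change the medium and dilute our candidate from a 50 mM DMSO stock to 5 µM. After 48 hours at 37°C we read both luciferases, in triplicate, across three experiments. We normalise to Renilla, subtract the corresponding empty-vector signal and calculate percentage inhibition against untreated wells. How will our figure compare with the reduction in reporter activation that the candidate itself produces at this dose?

Consider what the cells go through. They attach overnight, take up DNA for six hours, and then receive fresh medium and the candidate. At that point they are only beginning to make EBNA1, so nearly all of the activation you measure develops with compound present. Any firefly luciferase made beforehand turns over within hours and contributes little two days later.

Treated cells also meet DMSO, which untreated cells never see. Could the solvent be credited to your candidate? Going from 50 mM to 5 µM is a 10,000-fold dilution, leaving 0.01% DMSO. Effects on HEK293T growth and transcription generally need several tenths of a percent or more, so you are well over tenfold below the level of concern.

The cells then keep dividing, reaching roughly 400,000 per well by the reading. That would be crowded in a 96-well plate but is reasonable in a 24-well plate, which your seeding number suits. They should still hold ample plasmid and be expressing EBNA1, and the comparison wells have aged alongside them.

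Finally, the candidate might slow the cells or act on a luciferase. A general fall in expression largely divides out with Renilla, and the corresponding empty-vector subtraction removes basal promoter activity. A selective effect on either enzyme would survive those corrections, but nothing here suggests one. An effect large enough to matter should also shift the raw Renilla counts or the treated empty-vector ratio, both of which you will have.

Your percentage inhibition should therefore closely match the reduction in EBNA1-dependent reporter activation that the candidate itself produces at a nominal 5 µM over those 48 hours. Using untreated wells as the reference should introduce no appreciable bias, since any contribution from 0.01% DMSO will be lost in ordinary transfection scatter.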